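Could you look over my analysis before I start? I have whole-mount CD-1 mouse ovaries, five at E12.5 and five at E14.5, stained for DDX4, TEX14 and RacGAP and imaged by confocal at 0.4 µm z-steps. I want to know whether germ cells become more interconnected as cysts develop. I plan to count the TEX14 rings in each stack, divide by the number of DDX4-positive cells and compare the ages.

Count the RacGAP rings instead. TEX14 builds up after a bridge forms, labeling about half of bridges at E12.5 and about nine in ten at E14.5. Your plan could show a near doubling with no change in connectivity, and requiring both markers would do the same.

1. Hide TEX14 and mark every RacGAP ring or side-view bar joining two DDX4-positive cells. Check each in three dimensions, since RacGAP also labels midbodies and remnants.
2. Reveal TEX14 and score each bridge as absent, partial or complete. Partial counts as positive.
3. For each ovary, total the bridges (B), TEX14-positive bridges (T) and germ cells (N) in the same volume.
4. Compare B/N between ages for abundance, or 2B/N for connections per cell. Report T/B separately as maturation.

The fractions I gave rest on limited evidence, so rely on your own T/B. Nearly all TEX14-positive bridges should carry RacGAP, and you should check the staining if they do not. Bear in mind that staining cannot prove a RacGAP-only ring is open or will persist.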